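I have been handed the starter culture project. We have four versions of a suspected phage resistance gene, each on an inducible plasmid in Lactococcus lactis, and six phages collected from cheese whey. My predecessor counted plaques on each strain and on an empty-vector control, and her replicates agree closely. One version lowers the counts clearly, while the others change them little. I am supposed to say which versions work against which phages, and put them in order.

What do her counts tell me? They show how often a phage manages to start a visible plaque, which it may still do with far fewer progeny per infection. A gene that quarters the yield could look inactive on agar, yet leave 64 times less phage after three cycles. More plates would repeat that bias. Before ranking anything, I need to measure multiplication in broth for all 24 pairs.

First I will grow the gene-bearing strains and the control to the same exponential-phase density, with identical induction. I must check that expression does not slow growth, since that alone could lower yield.

Next comes a pilot time course for each phage, starting at 0.001 to 0.01 phage per cell to allow several cycles. Three hours is my first guess. I want the control amplified at least a hundredfold but still rising, because inhibited phage can catch up once it plateaus.

Then I will put equal doses into each culture and into cell-free medium, which gives my input. At the chosen time, I will remove the cells and titer everything on one permissive strain lacking the gene, so that defense cannot act twice.

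For each culture, R = final titer / input titer. Log protection is log10(control R / defended R), and I will report its mean and uncertainty from at least three biological replicates. An R near or below one means no net replication, while a higher R reproducibly below the control means partial defense. If the control barely amplifies, I have learned nothing.

I will rank within each phage, since cycle times differ, remembering that leftover input caps measurable protection. The evidence that broth gives stronger, steadier effects comes from one abortive-infection family in enteric bacteria, so Lactococcus may differ. Her counts will go beside mine, and only pairs negative in both get "no defense detected."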